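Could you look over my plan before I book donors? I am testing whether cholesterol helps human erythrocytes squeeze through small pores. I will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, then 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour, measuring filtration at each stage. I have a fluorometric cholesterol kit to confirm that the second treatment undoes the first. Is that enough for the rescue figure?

Book a confocal as well. Your kit could approve cells that have regained their cholesterol yet still lack rim domains and filter badly.

On collection day, stain living untreated, depleted and repleted cells with 0.55 µM mCherry-D4 for 25 minutes at 20 °C. Wash, keep spreading times identical, and count peripheral and central spots per face. Claim full repletion only when the kit value, spot counts and peripheral proportion all match that donor's untreated cells. Anything less leaves a failed rescue inconclusive. Evidence covers just this regimen, so image any alternative you try.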